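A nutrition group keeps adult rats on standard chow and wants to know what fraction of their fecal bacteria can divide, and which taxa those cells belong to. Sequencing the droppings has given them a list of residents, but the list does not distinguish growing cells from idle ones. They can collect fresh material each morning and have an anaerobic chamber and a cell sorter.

Most people would first incubate the cells in their own fecal supernatant with EdU, a thymidine analog detected by clicking on a dye. But consider how a positive event arises. A cell must salvage EdU and copy DNA during the incubation, so:

Labeled fraction ≈ fraction replicating in the tube × fraction of those detectably incorporating EdU.

The first term depends on the medium. Tenfold-diluted mouse supernatant gives essentially no labeling, probably because it cannot sustain replication. Since sorting time = target cells ÷ (labeled fraction × event rate × recovery), no booking is then long enough.

Supply nutrients by mixing supernatant 1:1 with reduced brain heart infusion (BHI) broth containing hemin. Incubate anaerobically with 20 µM EdU for three hours at 37°C, fix, click, counterstain DNA and subtract the positive fraction of a clicked no-EdU control.

That ratio rests on limited mouse evidence. For rats, try 0, 25, 50, 75 and 100% broth, keeping the least that labels about as well as pure broth. Sequence sorted positives against the whole incubated community. Both terms limit the answer: it describes replication potential in this medium, and unlabeled taxa may still grow.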